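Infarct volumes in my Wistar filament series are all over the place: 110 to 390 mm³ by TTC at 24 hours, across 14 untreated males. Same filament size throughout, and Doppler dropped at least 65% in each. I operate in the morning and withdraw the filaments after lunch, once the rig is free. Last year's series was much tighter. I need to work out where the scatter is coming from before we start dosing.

My best bet is variable occlusion time. If filaments come out when the rig is free, the first rat may be ischemic for hours longer than the last. Plot volume against minutes occluded, or surgery order if times weren't recorded. Reopening around six hours may even give larger infarcts than permanent occlusion. That is uncertain in Wistars, so check whether your longest occlusions overshoot any plateau. Then fix the duration, typically at 90 minutes, and stagger surgeries so each withdrawal has a rig slot.

If duration doesn't explain it, check temperature during the wait, since these rats can become hyperthermic. Hold 37 °C during surgery and log it afterward. Next, suspect filament slippage or failed reperfusion, which the initial Doppler drop won't reveal, so record just before and after withdrawal. Check the skull base for blood from perforation too.

Run six to eight timed animals before dosing. If they still scatter, compare filament coating, body weight and rat supplier with last year's.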